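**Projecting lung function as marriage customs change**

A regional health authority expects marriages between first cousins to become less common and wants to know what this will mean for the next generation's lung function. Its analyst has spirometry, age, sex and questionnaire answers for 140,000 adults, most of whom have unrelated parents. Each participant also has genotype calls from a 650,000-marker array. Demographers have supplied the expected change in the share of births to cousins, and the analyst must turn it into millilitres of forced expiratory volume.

The projection is proportional to the slope of lung function on inbreeding, so the choice of inbreeding measure matters most. Use F_ROH, the fraction of the genome in runs of homozygosity (ROH) longer than 1.5 Mb.

The recessive variants responsible appear to be mostly rare. Long runs are identical by descent, so even untyped rare variants within them are homozygous. The convenient frequency-based estimator F_UNI also counts chance homozygosity at common SNPs, which acts as measurement error:

β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI).

If F_UNI has twice the variance, the projected change is roughly halved. This shrinkage is worst in outbred cohorts and persists at any sample size.

1. Take called autosomal genotypes, keeping ancestries and arrays separate. Remove SNPs with minor allele frequency below 5%, and SNPs or people with over 3% missingness. Do not impute or prune for linkage disequilibrium.
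2. Run PLINK with `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`. These settings suit human arrays with at least 250,000 markers.
3. Divide each person's total ROH length in kilobases by 3,000,000.
4. Regress expiratory volume on F_ROH, age, sex and at least ten principal components. Check linearity across F_ROH bins.
5. Multiply the slope and its confidence limits by 0.0625, then by the change in the proportion of births to first cousins.

Social confounding could inflate the projection. Test adjustment for education and religiosity, remembering that inbreeding may itself affect education. Also fit 1.5–5 Mb runs, longer runs and homozygosity outside runs (roughly the `--het` coefficient minus F_ROH) together. Expect two similar ROH slopes and little effect outside.

Findings on the best estimator differ between laboratories, and F_UNI may be preferable where causal variants are common. Before reporting, obtain it with `--ibc`, compare its slope with the predicted shrinkage, and fit both estimators jointly. F_ROH should retain most of the effect if rare variants are responsible.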